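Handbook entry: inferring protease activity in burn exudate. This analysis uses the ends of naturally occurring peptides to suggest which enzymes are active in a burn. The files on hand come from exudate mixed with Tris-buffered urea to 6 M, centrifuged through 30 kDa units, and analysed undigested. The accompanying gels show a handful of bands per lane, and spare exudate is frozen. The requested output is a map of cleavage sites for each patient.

These sparse lanes came from urea without an additive, which recovers peptides poorly. Lost peptides take their cleavage evidence with them.

1. Postpone mapping, because gaps could be mistaken for uncut regions.
2. Incubate aliquots of one spare exudate for 30 minutes in 6 M urea containing no additive, 0.05% RapiGest, or 0.1% trifluoroacetic acid, then filter. Treating old filtrate cannot restore missing material.
3. Compare the lanes, since additional bands expose an extraction limit.
4. Build the maps from samples prepared with whichever buffer identifies the most distinct peptides, because protein totals can conceal losses.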